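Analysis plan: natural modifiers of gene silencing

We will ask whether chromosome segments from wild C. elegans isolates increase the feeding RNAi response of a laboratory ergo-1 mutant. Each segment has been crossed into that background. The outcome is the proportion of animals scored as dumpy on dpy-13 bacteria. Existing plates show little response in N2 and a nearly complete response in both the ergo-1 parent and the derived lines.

**Dose finding.** We will test the parent on 100%, 85%, 75%, 67% and 50% RNAi culture by volume, balanced with equally dense vector culture. The weak N2 response suggests that the parent may only narrowly exceed the phenotype's threshold. A 1.5-fold dilution could then erase most of the response, and logarithmic spacing would miss the transition. Because this expectation has little direct support and comes from another clone, the pilot will determine the dose.

**Selection rule.** We will adopt the highest fraction yielding approximately 5–20% dumpy animals. Our hypothesis concerns increases alone, so no midpoint estimate is required. We will add intermediate fractions if adjacent ones straddle the target, and lower fractions only if penetrance remains high at 50%.

**Comparison.** We will report each line's difference from the parent within plate batches, with confidence intervals across replicates. Vector-only plates will reveal inherited differences in body shape. Batches with all lines near either extreme will be considered uninformative and repeated at an adjusted dose. Candidates will require confirmation with a second weak clone.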